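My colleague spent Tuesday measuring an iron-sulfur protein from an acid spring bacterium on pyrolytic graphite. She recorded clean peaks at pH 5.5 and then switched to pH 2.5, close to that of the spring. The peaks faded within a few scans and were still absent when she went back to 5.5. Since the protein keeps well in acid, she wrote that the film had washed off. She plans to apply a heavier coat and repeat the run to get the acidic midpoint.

Washing off is possible, but nothing she measured demonstrates it. The protein could still be on the graphite in an inactive form. Neither an acidic habitat nor good storage stability excludes this, because adsorption appears able to change a protein's structure at a pH it otherwise tolerates. A heavier coat would then probably fail too.

Her priority should be to map the range over which this protein survives on graphite. After completing the key measurements at pH 5.5, she should work down in half units, spending one fresh film on each value and bringing each back to 5.5. The ratio of its last baseline-corrected peak area to its first is the recovery. A companion film, exchanged just as often but kept at 5.5, shows ordinary attrition. Only pH values with a sound wave and similar recovery count as usable. Any collapse may be final, so Tuesday's film should be retired and its fading peaks left without a midpoint.

She can test her explanation by repeating the acid step under a dialysis membrane, which prevents escape. Adding salt will probe for a reversible charge effect, and circular dichroism and visible absorption at pH 2.5 will check the dissolved protein's fold and cluster. A loss that survives both remedies while the spectra stay normal puts the blame on the surface. Surface infrared can then show whether protein is still present. Shifted amide bands would support distortion when paired with lost activity, although orientation affects them as well. Dried films or a substitute surface would give only indirect evidence, which is also why the general mechanism remains unproven. Some proteins escape the problem entirely.

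Should pH 2.5 prove unusable, she can try preincubating with an equal molar amount of a graphite-tolerant redox partner and scanning both under the membrane at roughly 2 mV/s. She would need each protein alone, a non-partner and a redox-inactive variant for comparison. A mediated peak would show electron exchange, but its rate-dependent position would not be the midpoint she wanted.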